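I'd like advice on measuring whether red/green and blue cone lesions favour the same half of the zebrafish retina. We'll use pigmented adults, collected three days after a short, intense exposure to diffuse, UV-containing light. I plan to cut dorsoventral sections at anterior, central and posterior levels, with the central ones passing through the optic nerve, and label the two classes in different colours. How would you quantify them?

Your answer will depend on where you put zero. If positions are read from an origin that lies to one side of centre, things on opposite sides of the centre can fall on the same side of the origin, and a real contrast disappears.

The nerve will tempt you in those central sections, but it lies in the ventral half. With your exposure, red/green damage runs mainly ventral of centre while staying largely dorsal of the nerve. Blue cone damage really does reach farther dorsally. Judged from the nerve, both would look dorsal, and you'd conclude that they agree.

Put zero halfway along the retinal arc, which also works at the levels that have no nerve. Trace each section's full length, L, and mark L/2. Find both lesion borders separately for each colour, measure the damaged length on either side of L/2, and express it as a percentage of L/2. Compare halves within each fish at matched levels. Since the red/green band is narrow, finish by shifting the midpoint each way by your tracing error and recalculating, to see whether its bias holds.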